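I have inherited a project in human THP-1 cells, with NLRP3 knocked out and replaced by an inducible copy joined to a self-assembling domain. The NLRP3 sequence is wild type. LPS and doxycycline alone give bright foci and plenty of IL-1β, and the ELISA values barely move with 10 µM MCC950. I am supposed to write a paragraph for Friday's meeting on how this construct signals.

My first thought is that NACHT is dispensable here. But foci plus trigger-free secretion should slow me down. MCC950 stabilizes closed NACHT, and forced assembly may loosen that state without any mutation. Pretreating would not rescue it. That idea rests on limited, indirect evidence from mouse macrophages, so I must test it in these human cells.

What I need most is inhibitors that work differently. I'll try CY-09 at 1.5–6 µM, RRx-001 at 0.1–0.5 µM and oridonin at 0.5–2.5 µM, added half an hour ahead of LPS and doxycycline. I'll harvest around 11 hours later and express IL-1β as a percentage of the same line's vehicle.

Could a drop just mean sick or poorly primed cells? A trimerized pyrin domain will tell me, and I'll discard doses that inhibit it. Could our MCC950 be dead? I'll check it on nigericin-treated wild type and on R260W, the human counterpart of mouse R258W.

I also want a Walker A version. If that is silent and the other drugs work, I'll report NACHT-dependent signaling. Until then, Friday's paragraph leaves the mechanism open.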